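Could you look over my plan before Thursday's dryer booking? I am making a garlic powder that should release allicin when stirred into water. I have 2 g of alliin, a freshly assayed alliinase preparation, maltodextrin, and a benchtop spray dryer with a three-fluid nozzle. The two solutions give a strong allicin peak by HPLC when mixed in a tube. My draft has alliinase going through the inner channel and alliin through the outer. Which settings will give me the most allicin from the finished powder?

Swap your feeds, so that alliin runs inside and alliinase outside. The core looks protective, but alliinase tolerates mild drying in maltodextrin well. The larger danger is making unstable allicin during drying, and your draft could cost you a fifth or more of the yield. Small alliin molecules probably diffuse into the core, where enzyme stays wet and active longest. That mechanism is inferred, so run both arrangements if you want confirmation of the benefit on your dryer.

1. Prepare both feeds with 3% maltodextrin. Use alliin at 1–4% of carrier mass and about one tenth as much enzyme, adjusted for activity.
2. Pump each at 2.5 mL/min, with a 120 °C inlet and an outlet at or below 50 °C.
3. Dissolve a sample, wait an hour, and measure allicin. The ceiling is 0.46 mg per mg of alliin. Aim to match a blend of separately dried powders at identical loadings.
4. If you fall short, add fresh alliinase. Recovery means active enzyme was limiting, while no recovery indicates that alliin was already lost.
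5. Seal the powder promptly and keep it dry.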